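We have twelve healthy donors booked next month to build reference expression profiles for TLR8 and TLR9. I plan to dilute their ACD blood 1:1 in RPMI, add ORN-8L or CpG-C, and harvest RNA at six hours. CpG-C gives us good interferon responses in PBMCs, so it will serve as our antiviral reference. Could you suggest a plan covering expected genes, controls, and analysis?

The most important change is your antiviral reference. Carrying PBMC expectations into this assay can make you misidentify the dominant program, because chemistry and matrix matter as well as the receptor.

1. Classify the agonists. Both of yours are oligonucleotides. Under your conditions, expect each to induce mainly IL-1/NF-κB genes, and don't count on even a minor interferon component.

2. Add a small molecule as the antiviral reference. R837 and R848 both induce interferon signatures in this preparation, with R848 also causing inflammation. If the interferon must come through TLR9, use PBMCs unless you can first demonstrate it in blood.

3. Run a pilot before the booked visits. The evidence for this pattern is thin, and other laboratories report mixed results. Titrate both oligonucleotides in blood and PBMCs from the same donors. Include unstimulated wells, R848 to test interferon production, and recombinant IFN-α to test responsiveness.

4. Score two gene sets separately. Use IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation, which are reasonable choices from general pathway knowledge. Use IFIT1, ISG15, MX1, and RSAD2 for interferon. Report the percentage of each set rising at least twofold over that donor's unstimulated well.

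5. Read the controls before discarding a reagent. If an oligonucleotide induces interferon only in PBMCs while both blood controls work, suspect the matrix. You can also check B-cell activation by flow cytometry, since TLR9 stimulation can still activate B cells in blood.

6. Exclude endotoxin before crediting the inflammation to either oligonucleotide. Even a clean stock doesn't establish dependence on TLR8 or TLR9, so label your profiles by agonist and conditions.

Plasma may change how oligonucleotides fold or interact, but that is unproven, and anticoagulant or cell composition could also contribute. Run a fresh pilot if you change the anticoagulant, dose, oligonucleotide, delivery reagent, or incubation time, since interferon may then appear.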